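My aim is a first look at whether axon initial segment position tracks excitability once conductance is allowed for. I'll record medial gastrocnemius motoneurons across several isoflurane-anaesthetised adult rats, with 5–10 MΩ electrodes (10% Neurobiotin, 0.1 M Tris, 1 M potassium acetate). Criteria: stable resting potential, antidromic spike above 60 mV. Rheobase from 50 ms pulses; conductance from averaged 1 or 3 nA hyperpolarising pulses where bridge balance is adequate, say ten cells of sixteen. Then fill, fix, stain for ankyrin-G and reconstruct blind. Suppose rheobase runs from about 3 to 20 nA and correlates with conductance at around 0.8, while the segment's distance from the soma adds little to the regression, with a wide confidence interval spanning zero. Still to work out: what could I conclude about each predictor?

We can write rheobase as roughly input conductance times the depolarisation needed to reach threshold. Conductance varies severalfold among motoneurons, so we expect it to dominate. Initial segment position should act mainly through the threshold term, which varies less.

Could our ten usable cells give a distorted picture? Sharp electrodes favour large cells, but bridge balance mostly depends on how the electrode behaves. To manufacture a correlation of 0.8, exclusion would have to preferentially remove cells whose rheobase and conductance disagree, and we have little reason to expect that. A range of 3–20 nA also covers a good part of the pool, and trimming its extremes would usually weaken the correlation. We can compare the six excluded cells' rheobases, but selection is unlikely to change the reading.

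Now we ask how much room remains for distance. Conductance accounts for about 64% of the variance, and two predictors leave only seven residual degrees of freedom. Distance would need a partial correlation of roughly 0.67 to reach conventional significance, so we could easily miss a moderate effect, especially if position covaries with conductance.

We can therefore conclude that higher conductance goes with higher rheobase in these motoneurons, as expected physically. Its strength is imprecise, with a rough 95% interval for the correlation of 0.35–0.95 if cells are independent. For distance, we have detected no additional contribution, but we haven't shown that it is absent or small. We would report its slope and interval in nA per micrometre and use the observed variability to size a larger study, which is a reasonable outcome for a first look.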